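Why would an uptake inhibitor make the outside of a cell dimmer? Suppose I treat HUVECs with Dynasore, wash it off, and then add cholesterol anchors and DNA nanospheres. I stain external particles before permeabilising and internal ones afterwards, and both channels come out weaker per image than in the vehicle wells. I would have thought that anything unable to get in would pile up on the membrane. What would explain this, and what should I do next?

That pattern does occur with nanospheres on HUVECs after inhibitor washout, even with anchors. Polyinosinic acid, Pitstop-2 and methyl-β-cyclodextrin produce it as well. Its cause has not been established. Each cell might bind fewer particles, or the treatment and rinses might leave fewer or smaller cells in view, but those are only possibilities.

You can narrow it down in your own images. Count the nuclei, outline the cells, and recalculate both channels per cell and per unit of cell area. Judge each against the same dye in the vehicle wells, as the two dyes' intensities are not interchangeable. Missing or shrunken cells mean that you should redo the experiment with less Dynasore or more careful washing.

If the cells are healthy and still dimmer outside, your raw uptake decrease may overstate the block, because the amount entering depends on the amount bound. I would start with an anchor or particle dilution series on vehicle cells and pick the condition whose surface signal equals that of your treated cells. If the treated cells take up less than that control, attribute just that difference to impaired entry. If they do not, make no pathway claim.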